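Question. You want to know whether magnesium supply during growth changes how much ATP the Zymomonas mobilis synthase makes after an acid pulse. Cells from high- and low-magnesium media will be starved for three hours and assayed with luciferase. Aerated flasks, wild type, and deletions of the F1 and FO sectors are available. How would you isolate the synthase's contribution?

Model answer. Any approach using these mutants defines a contribution by what vanishes when a part is removed. Because cellular processes lean on shared machinery, more may vanish than was intended, enlarging the apparent contribution. Thus a secretory protein whose export motif is replaced with acidic residues may lose a neighbouring sugar chain too, so poor secretion cannot simply be blamed on the motif.

Here the collateral loss is ATP made without the synthase. For reasons unknown, starved F1-deletion cells respond weakly even to glucose, so their silence after acid is inconclusive. The FO deletion can handle glucose normally and still respond somewhat to acid. Using F1 alone could pass off a magnesium effect on other ATP sources as one on the synthase.

I would grow all three strains in each medium and give every starved batch parallel acid, mock and 5 mM glucose pulses. Within each medium, only a mutant with a wild-type glucose response would serve as background. Subtracting its mock-corrected acid rise gives a provisional contribution. Where neither mutant passed, I would leave the contribution unquantified.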